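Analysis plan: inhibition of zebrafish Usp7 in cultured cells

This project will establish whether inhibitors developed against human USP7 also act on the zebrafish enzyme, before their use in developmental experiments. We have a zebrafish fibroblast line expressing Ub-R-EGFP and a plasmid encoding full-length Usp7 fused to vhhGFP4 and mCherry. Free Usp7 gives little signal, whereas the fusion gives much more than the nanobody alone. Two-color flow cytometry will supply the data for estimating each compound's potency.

A quick reading of flat dose responses would declare the fish enzyme resistant, even if the compounds inhibited it completely. A tightly tethered deubiquitinase can stabilize this reporter almost fully without catalysis. The nanobody-only control underestimates that effect, and subtracting the true background would leave little to measure. We will therefore tune the tether before estimating potency.

First, we will introduce R35Q into vhhGFP4, identifying the residue as the arginine directly preceding the conserved framework 2 tryptophan. This should remove most protection due to binding while preserving useful recruitment. E103Q will be the alternative. We will omit the double mutant, which recruits too poorly.

Second, the original and weakened nanobodies will each be followed by mCherry and then active Usp7, catalytically dead Usp7 or nothing. Support for this design comes from truncated enzymes in human 293T cells, so these controls must establish whether it transfers to a full-length protein in fish cells.

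Third, we will group transfected cells into logarithmic mCherry bins and fit a four-parameter logistic curve to mean EGFP versus mean mCherry. Untransfected cells will define an EGFP threshold. The interpolated mCherry level at that threshold, M, gives relative activity as M(reference)/M(test), with the original active fusion as reference.

Fourth, we will advance the variant that best distinguishes active from dead enzyme while remaining bright. Persistent rescue by dead enzyme will prompt further weakening. Rescue no better than free Usp7 will mean we have gone too far. We will check inhibitor response with FT671, using a matching human USP7 fusion as the positive control.

Finally, stable pools will receive serial dilutions for 16–24 hours. We will normalize EGFP to untreated cells, fit IC50 values, and test a second tethered deubiquitinase for nonspecific effects. Conclusions will concern rescue of a K48-linked reporter, leaving effects on natural substrates in embryos to be tested separately.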